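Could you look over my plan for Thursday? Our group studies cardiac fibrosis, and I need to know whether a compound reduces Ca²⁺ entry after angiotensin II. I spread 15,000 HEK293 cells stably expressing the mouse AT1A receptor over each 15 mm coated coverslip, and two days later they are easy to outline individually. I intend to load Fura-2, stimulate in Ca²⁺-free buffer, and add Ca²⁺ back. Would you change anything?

Your plating can stay as it is. Thin seeding causes trouble in primary adult mouse cardiac fibroblasts, which turn myofibroblast-like over about five days on glass and can lose measurable entry. Those cells are best started in a tiny drop to exceed roughly 300 cells/mm². You are using HEK293 cells, which do not undergo that conversion, so well-separated cells are a sensible choice. Record release with 100 nM angiotensin II, restore 2 mM Ca²⁺, and compare the resulting rise between compound and vehicle on coverslips seeded together.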